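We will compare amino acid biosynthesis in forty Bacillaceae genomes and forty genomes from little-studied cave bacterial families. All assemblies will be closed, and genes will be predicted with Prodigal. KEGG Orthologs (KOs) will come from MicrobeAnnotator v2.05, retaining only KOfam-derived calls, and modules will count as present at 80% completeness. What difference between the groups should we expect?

The proposal lets a preset score dismiss genes before anyone examines them. Such screens lose whichever true cases least resemble the standard ones. Fly geneticists meet this when they screen for mutants by PCR product size and discard a normal-looking line that lacks the protein, possibly through a small, distant lesion.

Your overlooked cases would be divergent cave enzymes. Expect the cave families to look less self-sufficient even if they are not. Expect some spurious pathways too, for a reason peculiar to the software: it accepts every hit, however poor, to profiles lacking a bit score threshold. Keeping only KOfam calls leaves these in.

Please list the thresholdless KOs from your release's metadata and delete them from every genome. Then revisit unannotated proteins in the unfiltered results, considering hits that reach half the threshold with an e-value of 1e-5 or less. Accept a KO only where all such hits agree. Recalculate completeness before applying your 80% criterion.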